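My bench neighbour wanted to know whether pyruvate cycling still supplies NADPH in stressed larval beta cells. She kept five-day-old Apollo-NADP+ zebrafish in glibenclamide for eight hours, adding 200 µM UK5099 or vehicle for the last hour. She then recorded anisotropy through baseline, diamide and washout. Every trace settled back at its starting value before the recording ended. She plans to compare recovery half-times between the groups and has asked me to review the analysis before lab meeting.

The usual analysis compares half-times, and its weakness is that it overlooks recovery that stops short. That matters when probing folate cycling in stressed beta cells, where a final hour of methotrexate lowers the plateau without detectably changing the rate. Eight hours of methotrexate can erase even that sign, possibly by inhibiting NAD kinase.

Neither concern applies here. Her inhibitor is UK5099, she used no methotrexate, and her traces return to baseline. Half-time is the right readout, and she should proceed.

For each fish, she should fit washout separately and find the time taken to climb halfway from the diamide minimum to that fish's final level. She can then compare UK5099 with vehicle, treating the fish as the replicate. The routine checks are similar absolute baselines, a similar depth and speed of oxidation, and a flat trace from an unresponsive sensor variant.

A longer half-time with UK5099 would be pharmacological evidence that pyruvate cycling remains a source of NADPH under stress. She needs no extra dosing arms to say so.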